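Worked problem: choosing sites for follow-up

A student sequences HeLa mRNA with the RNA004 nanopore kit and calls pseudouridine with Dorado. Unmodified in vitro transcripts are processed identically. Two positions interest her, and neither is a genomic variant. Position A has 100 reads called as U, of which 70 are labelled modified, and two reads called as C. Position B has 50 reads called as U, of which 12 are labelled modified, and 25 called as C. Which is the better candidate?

Position B looks persuasive because U-to-C miscalls revealed pseudouridine in RNA002 data. RNA004 basecalling largely erases this signature, so A's scarcity of Cs is no objection. B's Cs could come from mismapping and must not be counted as modified.

Count only reference-matching reads classified as modified or canonical, and require at least 20. Then find the control's false-positive rate for the reference 9-mer centred on each site:

Adjusted occupancy = modified reads / valid reads − control rate.

Suppose the rates are 2% for A and 10% for B. A scores 70% − 2% = 68% and clears the 20% cutoff. B scores 24% − 10% = 14% and fails, although its high mismatch warrants separate testing.

A is the better candidate. It would be marked uncertain if it lay in low-complexity sequence or within five bases of another putative modification. High confidence requires independent evidence, such as chemical mapping in HeLa cells.

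Laboratories differ in their findings, and few contexts have been tested. Verify important positions with matched modified and unmodified oligonucleotides.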